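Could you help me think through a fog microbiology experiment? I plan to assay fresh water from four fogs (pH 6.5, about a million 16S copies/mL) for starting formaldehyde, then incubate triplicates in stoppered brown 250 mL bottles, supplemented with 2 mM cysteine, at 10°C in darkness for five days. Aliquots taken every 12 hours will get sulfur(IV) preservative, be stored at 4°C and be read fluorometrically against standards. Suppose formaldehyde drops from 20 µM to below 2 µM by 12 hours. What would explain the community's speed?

Before crediting the microbes, I want to check where else the formaldehyde could go. I doubt that the bottle takes much. Dissolved formaldehyde is almost entirely hydrated, so very little enters a stoppered headspace at 10°C, and it has little affinity for glass. Brown bottles and darkness exclude photochemistry. Neither evaporation nor adsorption comes close to explaining a 90% loss.

The sulfur(IV) preservative binds formaldehyde as hydroxymethanesulfonate, which could hide it from the assay. However, methods using this preservative normally release it before detection, and identically preserved standards would reveal poor recovery. I consider that a minor concern.

The cysteine is harder to dismiss. Its neighbouring thiol and amine groups condense with formaldehyde to form thiazolidine-4-carboxylic acid, a stable ring that I would not expect the assay to read as free formaldehyde. At 2 mM, cysteine is in hundredfold excess. A 90% loss in 12 hours needs a half-life of only about 3.5 hours, and at pH 6.5 I would expect this reaction to manage that comfortably, even in the cold. It could also continue in stored aliquots. My starting measurement would miss it, because that water has not yet received cysteine.

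Could the cells keep pace? Assuming roughly one cell per 16S copy, each would need to consume about 1.5 femtomoles per hour, approximately a small bacterium's entire carbon content. That is demanding for a mixed community at 10°C.

I would therefore attribute the drop mainly to chemical trapping by cysteine, and it would tell me nothing reliable about the community's speed. I would omit the cysteine and compare live fog with sterile-filtered fog, taking the difference as biological loss. To confirm the explanation, I would add 2 mM cysteine to sterile fog and sample over the first few hours, expecting the same disappearance without any cells.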